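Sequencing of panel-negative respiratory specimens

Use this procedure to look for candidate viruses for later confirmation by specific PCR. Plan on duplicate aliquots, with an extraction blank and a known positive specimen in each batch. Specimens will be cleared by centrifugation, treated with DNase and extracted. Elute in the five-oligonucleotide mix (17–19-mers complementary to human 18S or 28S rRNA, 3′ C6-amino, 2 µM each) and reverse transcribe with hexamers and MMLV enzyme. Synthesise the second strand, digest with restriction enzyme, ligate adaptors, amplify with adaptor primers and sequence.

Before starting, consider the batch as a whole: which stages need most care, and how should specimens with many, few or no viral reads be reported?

My first question is whether the blockers could suppress viral cDNA along with ribosomal cDNA. At 2 µM and MMLV temperatures, some partial pairing is possible. But to hide a virus, they would have to bind stably across most of its amplifiable fragments. Five short sequences will rarely find close matches in a viral genome, and hexamers prime throughout it, so I'd expect to lose an occasional fragment at worst. The 3′ amino groups also stop the blockers from priming. Reducing ribosomal background should help overall.

Contamination concerns me more, because adaptor PCR amplifies any suitably ligated fragment. Trace carryover from the positive specimen could easily supply a few reads, though hardly abundant, distinct sequences in both aliquots with a clean blank.

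I'd therefore run the procedure as written, taking most care over clearing cells, removing DNase activity, preserving RNA, ligating efficiently and keeping amplified material away from specimens. Provided the positive works, I'd report many reads covering several fragments in both aliquots, absent from the blank, as a candidate virus awaiting specific PCR, without implying causation. Few reads, or reads in only one aliquot, are provisional and need comparison with the batch's strong positives, then PCR on a fresh extract. No reads means "no virus detected by this method", since low titre, unsuitable restriction sites or extreme divergence can hide one. If the positive fails, I'd repeat the negatives, and any virus also found in the blank needs retesting before it is reported.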